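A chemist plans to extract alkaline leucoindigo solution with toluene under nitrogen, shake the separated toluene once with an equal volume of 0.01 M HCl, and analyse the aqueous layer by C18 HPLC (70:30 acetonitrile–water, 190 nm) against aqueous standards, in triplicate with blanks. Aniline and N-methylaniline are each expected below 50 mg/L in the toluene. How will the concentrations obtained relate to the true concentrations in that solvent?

If the results were wrong despite clean blanks, tight triplicates and a good calibration, the likeliest culprit would be the transfer from toluene into acid. Aqueous standards never pass through that step, so a reproducible loss would go unnoticed.

The size of that loss depends on the competition between protonation and solubility in toluene. The conjugate acids of aniline and N-methylaniline have pKa values of about 4.6 and 4.85, so near pH 2 the protonated forms outnumber the neutral ones in water by about 400 and 700 to one. Rough toluene–water partition coefficients for the neutral amines are 10 and 100. With equal volumes, this puts about 97–98% of the aniline and 85–90% of the N-methylaniline in the acid. Leaving half behind would require partition coefficients about forty and seven times larger, respectively, which is unlikely.

Recovery could also fail if the acid were used up. At 50 mg/L each, however, the amines total only about 1 mM against 10 mM HCl, so the pH barely moves. Entrained alkaline liquor could consume more, but neutralising half the acid would take about 5% carryover of 0.1 M alkali, or 0.5% of 1 M alkali. A clear, well-separated toluene layer should carry much less, and the pH of the final extract would readily confirm this.

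The concentrations obtained should therefore be close to the true concentrations in the toluene, with no dilution factor needed. Aniline should be within a few percent, while N-methylaniline may read roughly 10–15% low. A single acid extraction recovers most of both amines, and a spiked toluene sample carried through that step would supply the small correction if greater accuracy is needed.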